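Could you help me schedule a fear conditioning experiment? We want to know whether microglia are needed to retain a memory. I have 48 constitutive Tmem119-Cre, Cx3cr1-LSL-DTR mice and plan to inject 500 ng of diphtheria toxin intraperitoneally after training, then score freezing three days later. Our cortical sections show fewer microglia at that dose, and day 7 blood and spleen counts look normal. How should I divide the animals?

Reserve some for a pilot first. Lung interstitial macrophages express both drivers and disappear at roughly a tenth of your dose, recovering within a week at that lower dose. Screen both genes across organs, then give 0, 50, 150 or 500 ng, including toxin-treated receptor-negative littermates. Count microglia, lung interstitial macrophages and other candidates on days 1, 3 and 7. If 50 ng depletes lung cells while sparing microglia throughout, condition vehicle, 50 ng, 500 ng and receptor-negative groups. Altered freezing at 50 ng would argue against a purely microglial explanation.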